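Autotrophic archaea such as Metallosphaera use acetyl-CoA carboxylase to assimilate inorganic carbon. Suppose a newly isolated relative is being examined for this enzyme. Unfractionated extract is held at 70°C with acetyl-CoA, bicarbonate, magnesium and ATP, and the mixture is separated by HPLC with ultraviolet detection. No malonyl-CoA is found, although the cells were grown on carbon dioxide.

Search first for malonate, the free acid of the expected product. At this temperature, crude extract may cleave the thioester so rapidly that little is ever present. The fixed carbon then sits in a compound invisible at 260 nm, and later pathway intermediates need not form at all.

Supply [¹³C]bicarbonate and collect stopped samples over ten minutes, alongside reactions lacking ATP or acetyl-CoA. Evaporate them under nitrogen without heating in acid, since malonate readily loses carbon dioxide. Silylate for half an hour at 70°C in equal volumes of MTBSTFA and dry acetonitrile. By GC-MS, the calculated [M−57]⁺ ions are m/z 275 for ordinary malonate and 276 for the labeled form. An unlabeled standard supplies the retention time and the natural 276/275 ratio. Multiply that ratio by the sample's 275 signal and subtract the result from its 276 signal.

A growing excess, absent from both controls, supports activity but does not establish a rate. This approach is extrapolated from limited experience with methylmalonate, so verify that added malonyl-CoA yields malonate in the heated extract.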